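If you work on macrophages, you tend to assume that a bacterium which survives gentamicin must have been sheltering inside a cell. With Bordetella, though, a brief treatment at the usual dose may spare some outside. They grow into identical colonies, and you record them as uptake.

People studying how bacteriophages enter mammalian cells put similar trust in an acid rinse. Some phage can hold on to surface sugars regardless, and join the internal count. In both assays, something merely next to the compartment contributes, so you could get a signal with no entry at all.

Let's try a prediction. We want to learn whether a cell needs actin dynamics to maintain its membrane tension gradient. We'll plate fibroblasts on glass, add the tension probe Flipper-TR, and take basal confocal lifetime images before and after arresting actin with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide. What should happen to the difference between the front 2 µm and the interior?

Notice that the front strip isn't purely basal. The membrane folds over there, and its free upper portion enters our optical section, as surface phage enter the count. It happens that on glass, free membrane reads about 0.25 ns higher than adhered membrane. That is probably why cells show a high rim, 1–2 µm wide, whether they are protruding, retracting or arrested. So expect a difference to remain. You might wrongly announce that much of the gradient needs no actin activity.

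No stronger rinse will help us, because this neighbour is part of the cell. Instead, plot lifetime against distance from the edge. Protrusion produces a nearly straight decline over 10 µm or more, well past the rim. Leave out the first 2–3 µm, adjusting that to where the rear profile flattens, and fit to 10–12 µm, using the same window before and after treatment. In persistently migrating cells, that slope should drop from about 0.01–0.02 ns/µm to near zero.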